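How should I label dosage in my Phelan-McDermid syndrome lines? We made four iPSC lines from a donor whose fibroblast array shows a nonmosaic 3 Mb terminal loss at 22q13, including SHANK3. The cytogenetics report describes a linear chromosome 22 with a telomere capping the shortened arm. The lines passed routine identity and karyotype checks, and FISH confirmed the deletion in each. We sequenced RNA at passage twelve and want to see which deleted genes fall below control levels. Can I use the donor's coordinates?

Bulk RNA reflects the chromosomes that the cells held at harvest, so donor coordinates are useful as long as the affected chromosome has been passed on intact. That assumption is unsafe for ring chromosomes. Sister chromatid exchange within a circle can produce dicentric or interlocked products that break or disappear, and banding can miss the resulting changes. Such lines each need copy number measured from the harvest used for RNA.

Your donor's chromosome 22 is linear and capped by a telomere, so that mechanism does not apply. Ordinary deletions like this normally keep their breakpoints through reprogramming and culture. Go ahead with the donor's coordinates.

1. Make sure that the array report and your gene annotation use the same genome build, and convert the coordinates if they differ.

2. Label genes wholly inside the deletion as one-copy in all four lines. Label the other chromosome 22 genes as two-copy, apart from any additional variants on the donor's report.

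3. Set aside any gene that crosses the breakpoint or falls between the last normal probe and the first deleted one.

4. Normalize the counts across the whole transcriptome, and remove genes expressed too weakly to compare.

5. Compare the patient lines with controls, accounting for batch and for the fact that the four clones share a donor. They do not count as four independent patients.

6. Report each deleted gene's fold change with its confidence interval. Expression proportional to dosage would be about half the control level, or a log2 fold change near −1. Keep the DNA-based label even when a gene departs from that expectation, since such departures are part of what you want to measure.

Continue the routine genomic checks you would run on any iPSC culture. This deletion gives you no special reason to remap its boundaries at every harvest.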